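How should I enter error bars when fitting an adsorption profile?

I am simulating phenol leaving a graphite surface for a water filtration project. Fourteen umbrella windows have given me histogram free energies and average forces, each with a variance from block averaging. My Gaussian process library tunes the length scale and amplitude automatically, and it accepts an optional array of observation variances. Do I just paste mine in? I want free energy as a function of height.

Have the fit estimate the noise too. Put one unknown variance on the covariance diagonal for all histogram values and another for all forces, then learn both jointly with the length scale and amplitude, preferably by sampling.

Even accurate block variances omit the kernel's imperfect description of your data. With that allowance missing, the fit may shrink its length scale and turn residuals into spurious wiggles.

Keep your variances for comparison, expecting the inferred ones to be larger. Evidence across systems is thin, so check against weighted histogram analysis wherever sampling is good.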